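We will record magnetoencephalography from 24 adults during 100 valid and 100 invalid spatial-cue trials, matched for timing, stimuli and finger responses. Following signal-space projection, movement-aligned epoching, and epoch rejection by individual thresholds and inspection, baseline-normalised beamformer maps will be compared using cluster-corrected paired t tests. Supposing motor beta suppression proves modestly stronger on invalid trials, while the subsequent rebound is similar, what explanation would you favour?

Let's draw the two phases around the button press. Beta power falls as we select, prepare and execute a movement, then rebounds as the movement ends and the motor system settles. On an invalid trial, we must disengage from the cued location and find the target before settling on a response. The finger movement is matched, so the extra demand comes before it, which is where we would expect suppression to be sensitive and the rebound much less so.

We should consider reaction time, since invalid responses will probably be slower by roughly a few tens of milliseconds. Aligning to movement removes the simple shift in motor timing, but the target then falls slightly earlier in the invalid epoch, and suppression has longer to develop. That could contribute to a modest difference, particularly at its leading edge. However, the shift is small against a suppression lasting several hundred milliseconds, and longer preparation is itself part of the cost of reorienting. Comparing trials with similar reaction times would tell us whether suppression is deeper as well as longer.

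We might also ask whether the baseline creates the effect. For that, baseline beta would need to differ between conditions by about as much as the effect itself. With a pre-cue baseline and unpredictable trial order, we have no reason to expect that. A baseline difference would also tend to shift the normalised rebound, which we are supposing is similar.

So we would favour a modest effect of attentional reorienting on motor preparation. After a misleading cue, selecting and releasing the response engages sensorimotor cortex somewhat more, giving stronger beta suppression, while terminating the same movement produces much the same rebound. We need not invoke cancellation of a wrongly prepared finger response unless the cue actually predicts which finger to use.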